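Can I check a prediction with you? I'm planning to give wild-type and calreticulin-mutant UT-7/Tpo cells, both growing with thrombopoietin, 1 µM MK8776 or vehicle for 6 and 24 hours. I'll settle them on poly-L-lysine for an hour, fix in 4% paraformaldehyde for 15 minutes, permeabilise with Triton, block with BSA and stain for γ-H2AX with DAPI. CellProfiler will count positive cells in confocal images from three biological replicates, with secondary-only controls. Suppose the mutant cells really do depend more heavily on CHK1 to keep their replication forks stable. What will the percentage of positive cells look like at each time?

CHK1 restrains origin firing and protects stalled forks. When it is inhibited, S-phase cells accumulate single-stranded DNA and broken forks, and H2AX is phosphorylated within a few hours, often across the whole nucleus. Cells that rely more on CHK1 should cross your positivity threshold sooner and in greater numbers. The mark should largely persist through an hour of settling.

Apoptotic DNA fragmentation also produces γ-H2AX, so I'd ask whether dying cells could mislead you. At 6 hours they should contribute little, since fork damage comes first and death generally follows later. By 24 hours some positive cells may well be apoptotic, but under your assumption the extra death in the mutant follows from the same fork damage and pushes the comparison in the same direction. The vehicle samples show any background death. It doesn't change the prediction.

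Both vehicle groups should therefore stay low, with the mutant perhaps slightly higher. At 6 hours, MK8776 should produce a clear rise in the mutant, mostly among cells that were in S phase, and a smaller rise in the wild type. By 24 hours, more cells will have entered S phase under the drug, so I'd expect the percentages to rise further or level off, with the mutant still ahead. The exact numbers depend on your threshold, but the treated mutant cells should have the highest percentage at both times.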